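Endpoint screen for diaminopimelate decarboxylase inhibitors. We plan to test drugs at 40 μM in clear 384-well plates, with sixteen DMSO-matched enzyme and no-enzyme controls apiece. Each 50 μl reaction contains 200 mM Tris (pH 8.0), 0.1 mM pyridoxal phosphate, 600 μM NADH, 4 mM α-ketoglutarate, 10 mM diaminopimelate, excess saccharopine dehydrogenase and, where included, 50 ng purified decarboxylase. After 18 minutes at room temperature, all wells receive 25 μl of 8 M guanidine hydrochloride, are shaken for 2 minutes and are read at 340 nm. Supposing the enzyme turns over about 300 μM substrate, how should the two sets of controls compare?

I'll follow an NADH molecule through the well. Without decarboxylase, it meets dehydrogenase and α-ketoglutarate but no lysine, so it stays reduced, and 18 minutes at pH 8 does it little harm. With decarboxylase, each lysine formed costs one NADH. If excess dehydrogenase keeps pace, 300 μM turnover leaves about half the NADH, with plenty of both other substrates remaining.

Then the guanidine arrives, and I wonder whether that changes what the reader sees. NADH falls to two-thirds of its concentration, but the liquid becomes about one and a half times deeper, so a vertical beam meets nearly the same number of molecules. Guanidine barely absorbs at 340 nm and doesn't oxidise NADH. Acid would destroy it, but 200 mM Tris easily holds the pH. Meniscus or spectral changes should amount to a few percent in both sets, far too little to hide a twofold difference.

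Could my molecule still be consumed while waiting for the reader? Roughly 2.7 M guanidine should disable the coupled reaction during the shake. Even a minute of continued turnover would use only about 17 μM more.

I therefore expect the enzyme controls to read clearly lower, with about half the NADH signal. Taking a rough path of 0.7 cm, 400 μM NADH gives about 1.7 absorbance units without enzyme, and 200 μM gives about 0.85 with it. Plastic and pyridoxal phosphate add a modest background to both, leaving a usable window of roughly 0.8 to 0.9.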